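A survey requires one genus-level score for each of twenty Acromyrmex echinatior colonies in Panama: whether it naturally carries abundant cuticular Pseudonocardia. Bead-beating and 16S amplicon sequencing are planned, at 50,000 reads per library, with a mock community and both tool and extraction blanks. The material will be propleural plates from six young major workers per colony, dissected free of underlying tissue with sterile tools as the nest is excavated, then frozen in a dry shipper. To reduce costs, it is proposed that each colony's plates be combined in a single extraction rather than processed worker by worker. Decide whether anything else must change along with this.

The unit being scored is the colony, so six separate libraries would eventually be collapsed into one answer anyway. Pooling gives up the variation among workers, which the survey does not ask for.

If a pool came back dominated by Pseudonocardia, I would wonder first whether those reads really came from the cuticle. The plates are dissected free of underlying tissue, which removes the obvious internal source, and the tool and extraction blanks would show contamination from handling or reagents. Stray soil might contribute a few actinobacteria, but hardly enough to dominate the very structure on which the symbiont grows. Collection during excavation excludes a population acquired or enlarged in the laboratory. One heavily coated worker could outweigh five bare ones, yet young majors are typically well covered and acquire their bacteria from nestmates, so I think that is unlikely to misclassify a colony. A high proportion could also reflect very little total DNA, but such a sample should begin to show the background seen in the blanks.

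If instead a pool showed little or none, could an abundant population have been missed? Old foragers or whole ants might give that result, through a diminished coat or swamping by internal symbionts, but the choice of workers and tissue addresses both. Tough actinobacterial walls are the reason for bead-beating, and the mock community should expose a gross lysis or amplification failure. Freezing in the field prevents overgrowth in transit. At 50,000 reads, even a one percent component yields about five hundred, so depth is ample. The plates are tiny, but combining six raises the template relative to reagent background, making a negative more credible than it would be from a single worker.

Finally, 16S may not separate closely related Pseudonocardia strains, and pooling would obscure which worker carried which, but neither limitation touches a genus-level score.

I would combine each colony's plates into one extraction and run the rest as planned. Nothing else needs to change.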